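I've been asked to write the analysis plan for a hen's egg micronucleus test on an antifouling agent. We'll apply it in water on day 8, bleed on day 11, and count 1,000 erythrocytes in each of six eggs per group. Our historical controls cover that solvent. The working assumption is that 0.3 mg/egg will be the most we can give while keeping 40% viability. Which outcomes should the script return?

Before choosing tests, I notice that survival cuts this dose series off early. Statistics can only describe the exposures that subjects lived through. If a response begins above those, even a flawless calculation finds nothing. A script offering just "positive" and "negative" could thus clear this agent merely because day-8 embryos die before it induces micronuclei.

I'll transform counts to √x + √(x+1), check the controls and assess increases as usual. A clear positive stands. But strong toxicity below 1 mg/egg with no increase must return "unresolved: retest with one application on day 9". That delay can make two- to tenfold higher doses tolerable and expose missed genotoxins. It is unexplained, and the evidence is too sparse for me to change our starting day.

I won't accept cumulative dosing over days 8 to 10 as the follow-up, since it has shown no gain in detection. Before releasing a negative, the script will require a new day-9 range-finder reaching past 3 mg/egg if soluble, at least three doses up to the new limit, valid controls, and blood still taken on day 11.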